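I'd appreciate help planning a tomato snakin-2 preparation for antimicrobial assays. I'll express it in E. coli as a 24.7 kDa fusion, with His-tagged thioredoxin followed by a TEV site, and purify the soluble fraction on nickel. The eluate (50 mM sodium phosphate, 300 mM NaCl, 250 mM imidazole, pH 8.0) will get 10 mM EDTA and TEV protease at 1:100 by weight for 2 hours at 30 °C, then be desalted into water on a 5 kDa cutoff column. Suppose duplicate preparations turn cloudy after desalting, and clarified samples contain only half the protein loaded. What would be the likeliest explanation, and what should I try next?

Cloudiness shows that something has become insoluble, while a total protein measurement reports all the soluble species together. Nothing in this procedure deliberately separates the cleavage products, so the sample contains snakin-2, the thioredoxin carrier and any uncut fusion. TEV, at 1% by weight, is too scarce to explain the loss.

Snakin-2 is about 7 kDa, or roughly 28% of the fusion. Even its complete disappearance could not remove half the mass, so carrier or uncut fusion must also be lost. Conversely, the carrier alone could account for the whole deficit. At 280 nm the reading is especially weighted toward the carrier, because snakin-2 has few aromatic residues. A supernatant could thus give much the same reading with or without the peptide.

Transfer into water removes both buffering and electrostatic screening. The pH can drift toward the acidic carrier's isoelectric point, and the strongly cationic peptide can associate with the carrier and precipitate alongside it. Mispaired disulfides among snakin's twelve cysteines could add to this, but cloudiness appearing only after desalting points first to the solvent change.

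Some apparent loss could also come from removing imidazole, which interferes with protein measurements, or from partial retention of a 7 kDa peptide on a 5 kDa column. The latter could matter for peptide yield, but neither explains the turbidity.

The likeliest explanation is therefore precipitation in unbuffered, salt-free water, involving substantial carrier or uncut fusion, and it does not establish that half the snakin-2 is gone. The next step is to split a digest between water and buffer containing 150–300 mM NaCl, then compare equivalent amounts of digest, supernatant and pellet on a Tricine gel. If the peptide remains soluble in water, the precipitation is a useful enrichment. If it pellets, salt should be kept until the carrier is removed, for example by reversed-phase chromatography. The purified peptide should be quantified separately before antimicrobial testing.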